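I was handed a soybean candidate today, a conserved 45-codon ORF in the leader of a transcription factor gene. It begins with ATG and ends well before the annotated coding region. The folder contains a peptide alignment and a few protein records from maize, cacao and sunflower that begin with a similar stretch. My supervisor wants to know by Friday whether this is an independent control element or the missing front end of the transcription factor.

Those protein records give me no denominator. A true regulator can be joined to its main ORF in roughly one homologous transcript in four, across flowering plants, so their taxonomic spread cannot decide this.

I will search RefSeq transcripts by tBLASTx, allowing E-values up to 2000 for the short query. I will retain hits whose largest ORF also matches the transcription factor in frame at E below 0.1. Upstream matches inside that ORF, in any frame, count as fused. Provided I have ten or more transcripts, I will divide the fused count by the total.

At 0.3 or above, I will set the candidate aside, because known plant regulators fall below that empirical line. Otherwise, I need the same peptide region conserved in three orders, median pairwise Ka/Ks under 0.5 with one sequence per order, and a review of annotated isoforms. Constraint alone fits either explanation.

If the fraction lands just under 0.3, Friday's answer will be "unresolved, worth a native versus frameshifted reporter test." Only one known family anchors that range, and different isoforms could serve both roles.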